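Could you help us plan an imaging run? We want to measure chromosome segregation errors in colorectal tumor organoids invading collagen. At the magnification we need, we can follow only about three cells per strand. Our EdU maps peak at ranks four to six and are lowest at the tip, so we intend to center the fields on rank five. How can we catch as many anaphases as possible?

Aiming at the EdU peak is the usual choice, but it assumes that cells divide where they replicated. Strand cells can trade places and gain ground during G2, so anaphases may be most frequent at your weakly labeled tips. This has not held in every lab, so run a pilot.

1. Stain EdU-pulsed organoids for phospho-histone H3, cyclin B1, and Ki-67. Call a cell G2 if it has cytoplasmic cyclin B1 and no phospho-histone H3. Two-color FUCCI cannot separate it from S.
2. Tabulate G2/S and M/Ki-67 by rank. Ratios that grow toward the tip suggest drift, provided phase lengths are uniform.
3. Fix other gels straight after 15 to 120 minutes of EdU. Finding unlabeled, older G2 cells in front of labeled ones strengthens the case.
4. Choose the three adjacent ranks with the highest raw mitotic fractions, and verify them by counting divisions per cell-hour at low magnification.

Center your fields there and move them with the tip. Your target anaphase count divided by that live rate gives the cell-hours to book.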